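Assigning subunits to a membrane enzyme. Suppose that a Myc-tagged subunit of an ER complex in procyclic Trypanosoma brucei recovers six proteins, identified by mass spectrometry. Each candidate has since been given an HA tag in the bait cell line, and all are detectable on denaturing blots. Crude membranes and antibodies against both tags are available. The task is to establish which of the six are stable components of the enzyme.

Run mildly solubilized membranes on native PAGE and blot for both tags beside untagged cells, since anti-HA alone can give a large, complex-like band. Accept candidates that reproducibly co-migrate with the bait and specifically co-precipitate in either direction. Do not require both directions, because genuine subunits can fail to recover the bait. If a native band is missing, titrate the detergent down before retagging, excluding the candidate or calling it merely associated. Detergent can strip one subunit while the rest stay assembled. Results vary between laboratories, so check this behaviour with a known subunit.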